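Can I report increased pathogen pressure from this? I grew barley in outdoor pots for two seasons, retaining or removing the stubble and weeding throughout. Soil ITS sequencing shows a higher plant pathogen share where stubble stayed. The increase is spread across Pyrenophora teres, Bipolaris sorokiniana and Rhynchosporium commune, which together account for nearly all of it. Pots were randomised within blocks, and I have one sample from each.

A pathogen share comes from matching reads to fungal names and adding up those listed as attacking plants of any kind. It can mislead when a treatment difference comes mainly from a parasite of something else in the pot, such as moss left after weeding. That is why one looks up the leading taxa's hosts and sees whether the effect survives without such parasites.

Your three fungi cause net blotch, spot blotch and scald of barley, and they supply nearly the whole increase. The host question is therefore answered, whatever else grew in the pots, and there is no reason to discard them.

Go ahead with the ordinary analysis. Model the pathogen share with stubble treatment and block, using the pot as the replicate, and give the effect with its confidence interval. Report a higher relative abundance of barley pathogens, consistent with greater pressure. Survival on residues is a sensible mechanism to test, and scoring symptoms on the next sowing would show whether more disease follows.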